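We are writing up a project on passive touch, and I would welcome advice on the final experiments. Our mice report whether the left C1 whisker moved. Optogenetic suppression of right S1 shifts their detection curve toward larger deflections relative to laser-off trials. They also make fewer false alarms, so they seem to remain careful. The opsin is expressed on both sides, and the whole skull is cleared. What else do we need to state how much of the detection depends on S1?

The drop in false alarms deserves attention, because those trials contain no deflection to lose. Contralateral suppression may simply make your mice readier to answer "no". Adding left S1 as a control would not settle it, since ipsilateral suppression can make them readier to answer "yes". Suppressing both together can cancel these pressures, and the sensory deficit left over may be a small part of your present effect.

First, locate the C1 column on each side.

Second, collect new sessions that mix contralateral, ipsilateral and bilateral suppression. An unvalidated but reasonable schedule gives each 12% of trials, leaving 10% for off-brain light and 54% unlit. Present the full amplitude range in all five, including blanks, and concentrate on values near threshold.

Third, equalize light per site. If you have one beam, switch it quickly between targets, turn it off during travel, and use an off-brain second target for unilateral trials. Verify suppression electrophysiologically, particularly for strong deflections, which may break through.

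Fourth, regress the log odds of "yes" on amplitude in each condition using logistic regression. The intercept measures bias and the slope measures sensitivity. Add false-alarm rates and d′, which is z(hit rate) minus z(false-alarm rate), at every amplitude. Refitting your existing data is insufficient, because unilateral fits can miss a slight slope loss. Set animal numbers for such a loss using your between-mouse variability.

Fifth, and most important, examine the pattern against unlit trials. Results elsewhere disagree, so treat cancellation as something to demonstrate. If intercepts and false alarms fall contralaterally, rise ipsilaterally and recover bilaterally, publish the bilateral sensitivity loss as your estimate. If ipsilateral light does little and the bilateral deficit equals or exceeds the contralateral one, lost sensory evidence is the better explanation.

Finally, exchange the yes and no ports for some animals. A motor bias will keep its direction, whereas a decision bias will keep its meaning.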